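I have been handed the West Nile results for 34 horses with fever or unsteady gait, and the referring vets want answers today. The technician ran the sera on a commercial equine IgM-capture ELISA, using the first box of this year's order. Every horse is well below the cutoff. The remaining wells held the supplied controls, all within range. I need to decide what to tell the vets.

What on this plate shows that it could detect West Nile IgM? Possibly nothing. If the positive and cutoff controls are biotinylated IgM, they bind the plate and the streptavidin-enzyme directly. They would pass with dead antigen or detection antibody, while every infected horse read negative. An untried lot makes that more pressing.

I will rerun the samples beside a negative serum and an independently confirmed West Nile IgM-positive horse serum, preferably a weak one. I will accept negatives only if that serum reads positive in the same run. Today, the vets hear "pending."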